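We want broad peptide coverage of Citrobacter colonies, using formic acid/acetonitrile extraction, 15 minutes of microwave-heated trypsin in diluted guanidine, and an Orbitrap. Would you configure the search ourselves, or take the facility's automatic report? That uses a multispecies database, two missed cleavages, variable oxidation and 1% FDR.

The automatic report fixes eligibility in advance, and criteria suited to ordinary cases silently remove unusual real ones. When gut bacteria are sorted for binding to a protein, for instance, dropping species undetected in the starting sample can discard rare, true binders.

Your equivalents are long peptides with several uncut sites. They would go unscored, making rich samples look poor.

Configure it yourselves. With your preparation these peptides can be the majority, and allowing five missed cleavages typically gives about 2.4 times the identifications. The report can't list what it never considered, so plot all fragmented precursor masses from the raw files. Permit about 6,000 Da, with matching length and charge ranges. Try limits of two through five at 1% FDR, higher if counts keep growing, and keep the smallest near the plateau.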